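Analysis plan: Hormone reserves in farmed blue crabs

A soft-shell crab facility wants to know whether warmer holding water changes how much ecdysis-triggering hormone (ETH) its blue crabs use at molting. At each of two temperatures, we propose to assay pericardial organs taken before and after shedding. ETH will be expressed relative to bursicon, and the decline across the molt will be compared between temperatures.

The comparison will depend first on organ completeness. In the shore crab, ETH clusters beside the branchiocardiac veins, bursicon is widespread, and partial organs can yield a small fraction of the normal ETH. Loss of the clustered stores is the probable explanation. Whether blue crabs behave alike is unproven, so we will start from the shore crab precautions and check them locally.

We will map both peptides by double immunolabeling. In five intermolt crabs, we will also assay one organ whole and split its intact partner into the regions beside the veins and everything else. The parts should total the whole. Bursicon will be accepted as a denominator only if it shares ETH's location or declines proportionally when the ETH-rich tissue is removed.

Every study organ will be graded for completeness before extraction, with incomplete specimens dropped on that grade alone. Percentage decline will be calculated for a temperature only when its organs are verified at both stages. If either temperature fails this requirement, we will present the measured amounts and withhold the comparison of depletion, regardless of bursicon.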